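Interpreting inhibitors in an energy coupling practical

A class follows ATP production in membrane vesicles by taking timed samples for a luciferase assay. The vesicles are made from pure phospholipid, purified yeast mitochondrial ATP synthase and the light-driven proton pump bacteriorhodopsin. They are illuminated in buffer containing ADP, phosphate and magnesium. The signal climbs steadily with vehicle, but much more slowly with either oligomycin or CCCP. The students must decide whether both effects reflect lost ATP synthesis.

The signal grows because illumination builds a proton gradient that drives the synthase. CCCP dissipates this gradient, and oligomycin blocks the enzyme's proton channel.

In intact smooth muscle, agreement between these drugs can mislead. Oligomycin keeps the respiratory chain reduced, and the resulting reactive oxygen species can suppress Ca²⁺ oscillations. Reports of this are mixed, so anyone studying cells should check with a mitochondrial antioxidant and oxidant measurements. These vesicles, however, contain no respiratory chain. That source of oxidants is absent, and the conventional analysis is appropriate.

Convert luminescence to ATP using standards containing the same drug and solvent concentrations as the samples. Fit the initial slope of ATP against time, and subtract the slope of a sample kept in darkness. Calculate inhibition as 1 − treated rate/vehicle rate, using independent vesicle preparations as replicates.

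The students can attribute both lower rates to reduced ATP synthesis without adding an antioxidant group. Production requires both a proton gradient and a working synthase.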